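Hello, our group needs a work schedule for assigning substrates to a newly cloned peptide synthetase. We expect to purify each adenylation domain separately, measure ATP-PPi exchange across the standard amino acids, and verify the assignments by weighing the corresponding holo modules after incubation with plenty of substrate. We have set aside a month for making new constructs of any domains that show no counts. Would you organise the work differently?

Yes, put an overnight hydroxylamine trapping assay ahead of that month of cloning. A functional domain can be silent in exchange, which requires adenylation to reverse, yet show its substrate by trapping, which does not.

For each silent domain, set up 300 µL reactions containing 75 mM Tris at pH 8.0, 15 mM MgCl2, 150 mM hydroxylamine, 5 mM substrate, 10 mM ATP and 10 µM enzyme. Leave them for 16 h at 30 °C. Stop with an equal volume of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, centrifuge, and measure absorbance at 540 nm against blanks.

Change the mass measurement too. With plentiful substrate, a fungal glycine-activating module adds several residues within minutes, concealing the single addition you expect. Supplying 100 µM holo protein with two equivalents each of amino acid and ATP (10 min, 25 °C, with magnesium) largely restores that shift, the amino acid mass minus water. Keep a second sample at 1 mM amino acid and 5 mM ATP so that you don't underestimate chain building.

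Reserve construct and panel changes for domains that stay blank in repeat trapping while a known active control works.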